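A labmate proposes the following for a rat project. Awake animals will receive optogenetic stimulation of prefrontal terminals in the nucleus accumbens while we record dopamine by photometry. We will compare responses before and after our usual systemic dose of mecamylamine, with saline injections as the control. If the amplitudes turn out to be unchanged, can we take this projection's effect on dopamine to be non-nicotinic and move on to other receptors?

A quick "non-nicotinic" verdict would treat the failure of one systemic dose as proof that the receptors play no part. In the dorsomedial striatum of awake mice, dopamine evoked from frontal terminals withstands 10 mg/kg intraperitoneal mecamylamine, yet falls by about 60% with infusion at the recording site. Injection there probably misses a nicotinic component, despite strongly reducing visually evoked dopamine. Rat accumbens may behave differently, so treat this as a risk to check.

Please add a local test using a cannula that carries both the fiber and the drug. The mouse procedure is a starting point: record 7.5 minutes of baseline with stimuli 30 seconds apart, infuse mecamylamine at 2 µg/µL and 0.06 µL/min, and record again after about 10 minutes of flow. Compare with saline infusions in the same rats. If the response falls, try DHβE too, as a drop beyond saline with two unrelated blockers points to nicotinic involvement.

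Describe an unchanged amplitude as "unaffected by this systemic dose," and do the infusions before turning to other receptors.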